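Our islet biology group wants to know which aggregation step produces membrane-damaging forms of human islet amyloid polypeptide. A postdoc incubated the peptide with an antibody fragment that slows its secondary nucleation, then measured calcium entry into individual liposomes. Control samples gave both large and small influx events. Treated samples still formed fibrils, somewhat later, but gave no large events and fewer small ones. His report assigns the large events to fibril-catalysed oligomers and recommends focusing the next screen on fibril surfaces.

The screen should wait, because the large events vanished while aggregation was merely delayed. That mismatch suggests that the fragment may inactivate oligomers directly. If they come from primary nucleation, compounds that only cover fibril surfaces would leave their source intact.

He can check for inactivation by adding the fragment to an untreated, aggregated sample and counting each event class before and after.

Establishing origin takes further work. He should follow both classes from the early lag phase to the plateau at several peptide concentrations, asking which precedes fibril growth and which accompanies it. He should then bypass primary nucleation with about 2% seeds, verifying that little lag remains. Lastly, he should try a secondary-nucleation inhibitor of unrelated chemistry, comparing each reaction at its own half-time. A class that appears early, dwindles with seeding and withstands the second inhibitor is mainly primary, however sensitive it is to the fragment.

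The evidence for this pattern comes from recombinant Aβ42 and synthetic vesicles, so his peptide may differ. Until his own tests agree, the report should leave the origin open.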